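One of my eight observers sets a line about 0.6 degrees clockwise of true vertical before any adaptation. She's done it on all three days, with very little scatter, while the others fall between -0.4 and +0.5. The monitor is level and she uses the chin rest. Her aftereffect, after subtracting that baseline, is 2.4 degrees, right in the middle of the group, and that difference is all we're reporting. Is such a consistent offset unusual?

No, that's quite ordinary. People commonly have a small, stable bias in where they see vertical, and offsets of up to a degree or two are considered normal. At 0.6 degrees she is only 0.1 beyond your next observer, and the low scatter suggests she is simply good at the task.

Subtracting her own baseline is the right way to handle it. A constant offset appears in both the adapted and unadapted settings and cancels, so her 2.4 degrees stands. Keep her in, and say in the methods that aftereffects were measured relative to each observer's unadapted setting.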